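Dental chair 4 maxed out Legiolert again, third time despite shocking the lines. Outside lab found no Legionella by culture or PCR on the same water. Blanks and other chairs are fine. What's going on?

Chair 4 is most likely giving false positives. Pseudomonas aeruginosa and some other waterline bacteria can turn Legiolert wells positive when abundant, and their biofilm often survives shocking, so one chair can max out repeatedly while the rest read normally. Missed Legionella is much less likely with both tests negative, but ask the lab whether the plates were overgrown or the PCR was inhibited.

The quickest check is to send them a positive tray, running a new one if yours are gone. Have them test about ten randomly chosen positive wells, large and small, by L. pneumophila PCR, subculture onto BCYE with and without cysteine, and identify what grows. Until then, record all three results as presumptive. Also request heterotrophic and Pseudomonas counts on fresh samples from the chair's supply and each line, collected with the right neutralizer for your disinfectant.

Keep the chair out of use meanwhile, since it may well exceed the 500 CFU/mL limit for dental water, and Pseudomonas can itself infect patients. Then look for whatever the shock is missing. Replace the bottle and pickup tube if fitted, check for a spent treatment cartridge, and remove unused branches. Shock again, drawing disinfectant through every outlet, including the easily forgotten scaler line and assistant's syringe. If counts rebound, have the antiretraction valves checked and the tubing replaced.

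If any wells do contain Legionella, involve your infection control lead. Otherwise, reopen the chair once its counts pass, and use laboratory culture for its future Legionella checks.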